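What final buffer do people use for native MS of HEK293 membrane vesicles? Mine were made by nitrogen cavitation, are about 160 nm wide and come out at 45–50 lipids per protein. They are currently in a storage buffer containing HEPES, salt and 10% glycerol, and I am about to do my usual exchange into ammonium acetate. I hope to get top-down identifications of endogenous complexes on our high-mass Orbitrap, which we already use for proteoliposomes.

Remove the HEPES and salt, but keep some glycerol. Exchange on a 100 kDa filter into 500 mM ammonium acetate plus 5% (v/v) glycerol, then dilute in that buffer to around 300 μg/mL protein.

If your proteoliposome protocol calls for glycerol carbonate or 3-nitrobenzyl alcohol, skip that addition. Such strong superchargers help strip away as many as 1,000 lipids per protein, and you have about a twentieth of that. Your bigger worry is that protein-packed vesicles will stick together and kill the spray partway through a 2,000-microscan average. Plain glycerol stabilizes them, and its own weak supercharging should still get complexes out in the source.

Try uncoated 4–5 μm tips, roughly −160 V desolvation and 300 °C, with just 5 V in the collision cell for surveys.

I would not call 5% established for mammalian membranes. Exchange a little sample without glycerol too, and run both with matching tips and settings. Keep the glycerol if you resolve more complexes and the signal holds to the end, and judge other percentages the same way.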